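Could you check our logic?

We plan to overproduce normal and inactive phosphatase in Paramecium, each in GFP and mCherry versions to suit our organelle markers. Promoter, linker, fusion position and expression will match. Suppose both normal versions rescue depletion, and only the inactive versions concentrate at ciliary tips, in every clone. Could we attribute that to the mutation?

Mutant-only accumulation of an overproduced fusion usually makes me pause. A label can add contacts that matter only alongside a mutation. One weakened ciliary kinase piles up at tips with GFP but not mCherry, possibly through GFP self-association.

That explanation needs the pattern to depend on a particular tag. Yours would appear with GFP and with mCherry, an unrelated monomeric protein, so your colour choices already supply the deciding comparison.

Yes, you could attribute the accumulation to the mutation under these expression conditions, without further constructs. Report background-subtracted tip-to-shaft ratios for both colours, with variation between clones, and move on to testing delivery, retention and retrieval.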